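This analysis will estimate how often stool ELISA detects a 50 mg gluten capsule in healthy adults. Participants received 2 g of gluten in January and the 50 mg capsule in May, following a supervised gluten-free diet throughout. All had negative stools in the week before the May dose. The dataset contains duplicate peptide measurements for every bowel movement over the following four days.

The usual approach is to credit positives after a negative baseline to the latest dose, and we will follow it. It becomes unreliable when grams of gluten were eaten in the preceding week or two, because peptides can return after several negative days. Our doses are about four months apart, so January's dose is not a plausible source.

We will count a participant as detected if any stool is positive 0.5–3 days after the May capsule, and report the detected proportion with a 95% binomial confidence interval.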